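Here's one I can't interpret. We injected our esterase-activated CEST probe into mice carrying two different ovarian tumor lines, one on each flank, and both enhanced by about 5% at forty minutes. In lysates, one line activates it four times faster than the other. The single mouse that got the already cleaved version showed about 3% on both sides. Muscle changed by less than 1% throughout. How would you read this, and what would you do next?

My best bet is that the probe is being cleaved in the blood, so both tumors receive the same product. Mouse plasma has abundant carboxylesterase activity, largely Ces1c, which human plasma lacks. Enhancement with the cleaved compound suggests that local activation isn't needed, and the quiet muscle may simply reflect less leaky vessels and less extracellular space.

The next possibility is that both tumors cleave the probe faster than it arrives, so contrast reports delivery and a fourfold enzyme difference disappears by forty minutes. Third, lysis may expose enzymes that the probe never reaches in intact cells. I wouldn't interpret 5% versus 3% yet, since it rests on one mouse. It could be real, though, because a rapidly cleaved precursor may distribute better than its product. The cleaved control therefore isn't a ceiling, and exceeding it doesn't prove activation in the tumor.

Start by incubating the probe in fresh mouse plasma at 37 °C at a realistic blood concentration, sampling at 0, 2, 5, 15 and 40 minutes into cold acetonitrile for LC-MS or HPLC. Include buffer, human plasma and mouse plasma with the esterase inhibitor BNPP. Substantial cleavage within minutes would support activation in the circulation. In parallel, compare intact cells from both lines in serum-free medium. If their difference vanishes, the lysates were misleading. Also confirm that intact probe gives no CEST signal at your offset.

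Then image probe and cleaved compound at equal molar doses in the same four or five mice, a couple of days apart in alternating order, scanning every few minutes from injection. Finish with gadolinium to compare delivery. A steeper early rise in the faster line than in the slower one, each relative to its cleaved control, would support local activation and mean you should image earlier. Check any early frames you already have for this. Measure both forms in an early blood sample collected into inhibitor too, since the liver could also release product.

If plasma cleavage dominates, use Ces1c-deficient mice on a background that accepts your tumors, or make a more hindered ester. If delivery is limiting, a more slowly cleaved probe should separate the lines better.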